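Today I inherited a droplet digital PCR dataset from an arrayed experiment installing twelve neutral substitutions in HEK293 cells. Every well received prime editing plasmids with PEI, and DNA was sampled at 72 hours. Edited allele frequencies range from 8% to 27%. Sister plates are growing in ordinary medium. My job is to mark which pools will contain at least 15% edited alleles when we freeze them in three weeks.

Editing frequencies measured three days after PEI delivery tend to fall in unselected HEK293 pools, even for neutral changes. The best-transfected cells probably stall or die, taking their alleles with them, so counting droplets won't spare me. I can't approve pools yet. With little evidence on the size of the loss, I'll resample the sister plates every third day, calculate late-to-early ratios, and apply the 15% cutoff once values flatten. Pools that miss it get repeated with a less toxic reagent or a selectable, integrated editor driven by CAG.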